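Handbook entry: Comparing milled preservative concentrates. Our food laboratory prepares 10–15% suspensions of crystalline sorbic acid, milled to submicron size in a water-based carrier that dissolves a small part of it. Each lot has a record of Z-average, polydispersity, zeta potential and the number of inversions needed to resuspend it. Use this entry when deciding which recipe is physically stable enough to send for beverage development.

1. Inspect fresh, resuspended, undiluted concentrate at 200× and 500×, because sparse large crystals can leave every recorded value looking acceptable.
2. Fail lots containing needles over 2 µm, since they have already recrystallised.
3. Hold the others sealed for ten days at room temperature and 40 °C, then inspect again, because warmth speeds growth.
4. Give the finest lot no preference, as smaller particles dissolve more readily and feed needles.
5. Compare only lots still free of needles. Without microscopy, record crystal growth as unassessed, because steady size cannot exclude it.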